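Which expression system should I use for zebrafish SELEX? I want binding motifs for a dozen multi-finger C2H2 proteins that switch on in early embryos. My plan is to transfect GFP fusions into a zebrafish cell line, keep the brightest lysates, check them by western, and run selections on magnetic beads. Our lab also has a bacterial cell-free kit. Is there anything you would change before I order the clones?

I would order them in an SP6 vector with N-terminal eGFP and express them in wheat germ extract, using 5 µL of coupled reaction per selection per cycle. For human zinc-finger arrays, that gives motifs about half the time, roughly three times as often as native cell lysate and five times as often as bacterial translation. Carrying this over to fish is an extrapolation, so test a few matched constructs side by side, including a known binder. Choose the source by reproducible motifs. Brightness and a correct band only tell you that protein was made.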